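A brown nucleus in a dog's mast cell tumour, stained for Ki-67, is meant to signal a proliferating tumour cell. Yet supporting cells also label, and inflammatory cells often stain faintly. Software that accepts everything brown can therefore exaggerate tumour proliferation. Whenever one signal defines membership, outsiders that share it have their properties assigned to the intended group.

**Worked case**

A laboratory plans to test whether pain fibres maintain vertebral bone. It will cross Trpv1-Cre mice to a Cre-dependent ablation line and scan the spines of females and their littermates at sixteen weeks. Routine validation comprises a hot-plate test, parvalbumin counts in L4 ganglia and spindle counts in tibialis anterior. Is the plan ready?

Here Cre selects the cells, as brown colour did, and the outsiders are proprioceptors. Their loss might alter muscular loading of the spine, yet any bone change would be credited to pain fibres. Unlike a stain, recombination records past expression, so inspecting adult TRPV1 cannot expose the error.

Trpv1 is active in some embryonic proprioceptors, specifically ones that supply back muscles and contact the median motor column. Because proprioceptors differ molecularly by target, both planned counts could look normal despite losses around the spine.

The plan needs three additions, each compared with littermates. Count parvalbumin neurons in T6–T9 ganglia. Count innervated spindles and tendon organs in matched regions of erector spinae. Finally, count VGLUT1 boutons on ChAT-stained motor neurons, keeping median and lateral columns separate.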